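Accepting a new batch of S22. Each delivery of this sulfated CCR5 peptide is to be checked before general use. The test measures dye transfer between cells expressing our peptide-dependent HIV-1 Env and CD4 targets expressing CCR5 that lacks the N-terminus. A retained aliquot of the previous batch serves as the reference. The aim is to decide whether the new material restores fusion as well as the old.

This test reads peptide activity through fusion, which can depend heavily on when the peptide goes in. For one Env, and possibly others, S22 present across a 27°C hold gives severalfold more fusion than immediate incubation at 37°C. Adding it for the final 30 minutes gives roughly the no-hold result. A good batch added late could therefore look defective.

1. Prepare both batches before harvesting the cells, so that neither is still being dissolved while the cells pair.
2. Lay out replicate wells for new peptide, reference peptide and no peptide, plus intact-CCR5 targets. The last two show the background and confirm that the effectors can fuse.
3. Add S22 to 200 μM as the effectors and targets are combined. This is the critical step, because the gain comes from time spent with peptide during the hold.
4. Keep the plate at 27°C for 2 h, leaving the peptide in place. Do not substitute the 18°C used for intact CCR5. The warmer setting rests on indirect evidence, but it is the one at which this schedule is known to work.
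5. Transfer to 37°C for 2 h to let fusion proceed, then score the fraction of targets that have received dye. Only total fusion matters here, so the test does not require arrest during the hold.
6. On first use, or after changing the Env, receptor density or readout, also run 200 μM reference peptide and no-peptide wells directly at 37°C. The benefit is not universal. Retain the hold if it clearly raises peptide-dependent transfer, and otherwise test both batches without it.
7. Subtract the matching no-peptide value from each batch's result, so that only rescue is compared. Repeat the run if the reference fails or the batches were added at different times.
8. Release the new batch if it matches the reference within the assay's usual replicate variation.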